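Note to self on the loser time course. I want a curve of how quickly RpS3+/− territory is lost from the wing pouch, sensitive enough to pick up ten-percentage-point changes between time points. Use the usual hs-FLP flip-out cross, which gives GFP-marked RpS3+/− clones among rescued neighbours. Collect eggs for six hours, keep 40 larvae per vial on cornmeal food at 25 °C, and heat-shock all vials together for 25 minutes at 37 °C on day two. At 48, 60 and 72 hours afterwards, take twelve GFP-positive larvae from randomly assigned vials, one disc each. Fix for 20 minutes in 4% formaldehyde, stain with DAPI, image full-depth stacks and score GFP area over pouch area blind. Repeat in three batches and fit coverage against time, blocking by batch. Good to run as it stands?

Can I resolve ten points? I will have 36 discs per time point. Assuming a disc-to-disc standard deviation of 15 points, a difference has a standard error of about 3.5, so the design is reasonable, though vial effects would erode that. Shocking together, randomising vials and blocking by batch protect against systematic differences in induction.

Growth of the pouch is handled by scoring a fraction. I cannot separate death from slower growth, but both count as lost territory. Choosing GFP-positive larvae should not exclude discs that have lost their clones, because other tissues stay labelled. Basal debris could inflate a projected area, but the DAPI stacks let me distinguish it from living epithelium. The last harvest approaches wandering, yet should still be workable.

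Each point on the curve comes from different animals, so I am also assuming that one GFP-positive larva can stand in for another. I have matched their age, food and crowding, but I will be picking both males and females. Nothing in the design suggests that this matters. Females are larger, yet scoring a fraction ought to allow for size, and I could not have predicted a difference or its direction.

It is simply an observed property of these mosaics that Minute cells cover substantially less of the pouch in males. The two distributions can barely overlap, and the cause is unknown. Pooling would widen my scatter, and a harvest that happened to be rich in males would look like extra loss of territory. Blinding and blocking by batch would remove neither problem.

So I will not run it quite as written. I will sex the larvae by their gonads before dissection and take twelve females at each time point in each batch, setting up enough vials to supply them. The curve will then describe females. The evidence for the gap is narrow, so in the first batch I will also score six sibling males separately at 48 hours to see how large it is in my cross.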